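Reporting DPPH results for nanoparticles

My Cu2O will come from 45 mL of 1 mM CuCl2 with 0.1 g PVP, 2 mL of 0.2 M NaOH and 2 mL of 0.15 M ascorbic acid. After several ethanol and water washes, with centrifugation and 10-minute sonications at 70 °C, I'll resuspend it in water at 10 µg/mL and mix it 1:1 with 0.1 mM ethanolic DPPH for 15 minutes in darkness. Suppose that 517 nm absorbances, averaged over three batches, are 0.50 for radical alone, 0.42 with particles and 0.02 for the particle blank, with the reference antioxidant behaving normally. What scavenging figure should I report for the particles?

Report 20% scavenging at a final particle concentration of 5 µg/mL after 15 minutes. Subtracting the particle blank gives 0.40, and (0.50 − 0.40)/0.50 is 20%.

Leftover ascorbic acid would also bleach DPPH, but the amount required rules it out as a realistic explanation. You are consuming about 10 µM of the 50 µM radical in the mixture. At two radicals per molecule, that needs roughly 5 µM ascorbic acid, or 0.9 µg/mL, nearly a fifth of the particle mass. It is very soluble and readily oxidised around copper, so nothing like that much should survive repeated warm washes. You can credit the activity to the washed particles.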